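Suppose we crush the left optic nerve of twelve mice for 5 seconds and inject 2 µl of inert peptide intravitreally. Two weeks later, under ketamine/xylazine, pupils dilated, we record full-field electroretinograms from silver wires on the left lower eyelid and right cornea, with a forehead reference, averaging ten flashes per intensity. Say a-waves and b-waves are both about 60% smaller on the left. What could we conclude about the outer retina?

We recorded the injured eye from the eyelid and the control eye from the cornea. An eyelid electrode picks up only a fraction of the corneal signal, shrinking a-waves and b-waves together, and this could easily account for a 60% difference. Averaging flashes or mice cannot remove a bias that always falls on the treated side. We would also expect a clean crush to kill ganglion cells while largely sparing the photoreceptors and bipolar cells that generate these waves, although ischaemia or injection damage could affect them. We need to repeat the recordings with matched corneal electrodes. Until then, we cannot conclude that the outer retina is impaired at all.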